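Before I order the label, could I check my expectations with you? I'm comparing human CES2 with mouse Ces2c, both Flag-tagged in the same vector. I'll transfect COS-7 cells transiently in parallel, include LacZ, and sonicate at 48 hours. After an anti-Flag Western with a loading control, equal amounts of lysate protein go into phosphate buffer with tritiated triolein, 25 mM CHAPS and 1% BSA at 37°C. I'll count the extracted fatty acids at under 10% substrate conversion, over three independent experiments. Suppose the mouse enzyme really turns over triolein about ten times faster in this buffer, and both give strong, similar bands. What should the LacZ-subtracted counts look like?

If this comparison misled you despite clean controls, the first place I'd look is the amount of enzyme per tube. Equal lysate protein doesn't guarantee equal enzyme after transient transfection, and strong bands can look alike because the signal is saturated. However, both proteins carry the same tag, and you are blotting the lysates you assay. A hidden difference of roughly twofold is conceivable and would move the ratio to about five or twenty. Erasing the result would take tenfold more human enzyme, which is unlikely with similar bands across three transfections. A short dilution series on the blot would tighten the estimate.

The other place is the subtraction. COS-7 lysate has some lipase activity, and labelled triolein contains a little free fatty acid. LacZ accounts for both, but if the human signal barely exceeds that background, your denominator will be noisy. This would blur the fold difference without reversing the ranking. Your supposed rates already include any effect of CHAPS, and staying below 10% conversion keeps substrate depletion from appreciably compressing the gap.

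You should see LacZ-subtracted counts roughly ten times higher for mouse Ces2c than for human CES2, with a similar ratio after normalising to Flag. The raw counts will differ by less because both include background. I'd order the label, choosing enough specific activity to see the human enzyme clearly when the mouse reaction is near 10% conversion and the human one is therefore near 1%.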